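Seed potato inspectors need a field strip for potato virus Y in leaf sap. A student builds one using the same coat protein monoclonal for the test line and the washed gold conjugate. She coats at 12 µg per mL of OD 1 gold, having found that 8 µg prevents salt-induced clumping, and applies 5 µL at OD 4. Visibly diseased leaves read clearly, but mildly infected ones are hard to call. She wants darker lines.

**1. Most people would first add more antibody or more gold. Why might that fail?**

The conjugate reaches the virus before the line does and may occupy the sites needed to retain it. Either increase can then reduce signal, especially with scarce antigen. Neither washing nor repeated coat proteins rules this out.

**2. What should she run instead?**

She should combine loadings of 4, 8, 12 and 16 µg/mL, or 0.5–2 times her minimum, with OD 0.5, 1, 2, 4, 6 and 8, keeping 5 µL throughout. After checking the blocked, washed conjugates for aggregation, she tests every combination on healthy and weakly positive sap in duplicate. The darkest stable condition that leaves healthy sap blank wins. A winner on the border calls for a wider grid.

**3. Can she predict the winner?**

No. Some assays do best around OD 0.5, and others improve up to a background ceiling of OD 4–6. Results are inconsistent across labs and may not transfer to plant viruses. She should verify her choice against the original using replicated sap dilutions.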